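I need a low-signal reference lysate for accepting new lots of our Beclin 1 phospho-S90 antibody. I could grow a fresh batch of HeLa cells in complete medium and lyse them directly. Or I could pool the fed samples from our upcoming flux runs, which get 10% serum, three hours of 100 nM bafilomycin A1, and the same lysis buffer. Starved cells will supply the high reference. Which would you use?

Ask what each candidate goes through before you declare it quiet. The pooled cells would encounter an assay reagent while still able to respond, and a reference prepared that way can carry the response into every later comparison. Fly neurobiologists face this when a genetic labeling line apparently stunts the neurons it marks, possibly by toxicity. Any number of matching specimens then understates the normal shape.

For you, the inherited change would be an extra band. Bafilomycin at that dose and duration induces S90 phosphorylation despite full feeding. N-acetylcysteine prevents this, which makes reactive oxygen species the probable cause. A good antibody would detect real phosphorylation in your supposed negative, and you might return it as nonspecific.

Grow the fresh batch, and keep bafilomycin out of both the fed and starved references. Test each lot on that pair, normalizing to total Beclin 1, and expect a low fed signal that rises with starvation. If a band remains doubtful, test the nonphosphorylatable S90A mutant, which a specific antibody should fail to recognize.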